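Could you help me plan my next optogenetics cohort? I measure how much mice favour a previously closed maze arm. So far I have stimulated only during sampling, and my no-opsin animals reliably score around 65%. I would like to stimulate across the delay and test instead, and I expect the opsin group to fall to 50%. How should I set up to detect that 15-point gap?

Light across the delay and test can send no-opsin mice to about 50% too, even when sampling light spares them. Your gap may therefore vanish. Distraction is suspected, but the evidence is limited.

Assume 50–55% for controls, and first pilot tethered, opsin-free mice on exactly the new schedule. If they clearly exceed chance, use their results to calculate about 16 × SD²/(mean − 50)² mice per group for complete abolition. If they don't, change tasks, because two groups at chance tell you nothing about retrieval.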